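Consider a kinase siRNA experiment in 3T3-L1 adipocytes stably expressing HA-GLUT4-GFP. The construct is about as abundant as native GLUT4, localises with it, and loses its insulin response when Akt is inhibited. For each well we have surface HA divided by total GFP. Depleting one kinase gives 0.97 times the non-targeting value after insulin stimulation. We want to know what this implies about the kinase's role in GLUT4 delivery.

Define a response as knockdown signal divided by non-targeting signal at the same insulin dose. Call it P for endogenous surface GLUT4 in parental cells and R for the reporter. The reporter cells have twice the GLUT4, half of it tagged and under another promoter, and a ratio to GFP can cancel protein loss. We therefore cannot assume R = P, and must write

R = a + bP + error.

With no knockdown effect both equal one, so approximately R − 1 = b(P − 1). If b were 0.1, halving endogenous delivery would give R = 0.95. Our 0.97 is thus uninterpretable without b. Localisation and inhibitor tests involve no depletion and cannot supply it.

To estimate b, deplete about ten regulators comparably in both lines, recording surface and total GLUT4, and fit the equation. Uneven transfection or noisy P also flattens slopes, so fit endogenous surface transferrin receptor from the same wells. If its slope is near one and b is small, the reporter is implicated.

Accept b near one with replicate-sized residuals. Dividing by a small b magnifies the error, so rescaling cannot rescue poor agreement. Measure P for the kinase directly.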